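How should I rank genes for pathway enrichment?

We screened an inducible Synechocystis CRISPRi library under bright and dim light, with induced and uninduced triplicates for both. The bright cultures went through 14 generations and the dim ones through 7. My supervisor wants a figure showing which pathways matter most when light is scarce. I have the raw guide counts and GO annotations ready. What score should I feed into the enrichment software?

Use a light-by-knockdown interaction score, but check how depletion scales between your screens first. That can matter far more than your choice of enrichment software.

The tempting score is the difference in log2 fold change (LFC) per generation. However, a guide that bottoms out at −7 in both screens gets −1 in dim light and −0.5 in bright light. Strongly depleted genes cluster in pathways, so translation could top your figure purely as an artifact. Replicates share that bias, so small P values won't protect you.

Plot bright against dim LFCs for all guides and add a smooth curve. If it is straight with slope two, dividing is fine. Otherwise, do the following.

1. Convert to counts per million. Average the uninduced replicates within each light level to get each guide's baseline b, and drop guides with poor coverage.
2. For each induced abundance x, estimate the strain's doublings as n = m + log2((x + 0.5)/b), where m is 14 or 7.
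3. Assemble one matrix N, with guides in rows and all six induced samples in columns. Run limma's normalizeBetweenArrays(N, method="cyclicloess") to obtain n*.
4. Turn these back into counts with b × 2^(n* − m), rescale each sample to its original total, and round. Keep the uninduced counts as they were.
5. Plot the corrected LFCs. If the slope is still about two, exposure is generations of induction, with zero for uninduced samples. If it is about one, LOESS has already removed the scale difference, so use a 0/1 induction indicator.
6. Fit ~ light * exposure in DESeq2. For hits, test the interaction with, say, lfcThreshold=1 and adjusted P below 0.05, remembering that the threshold's units follow your exposure coding. For ranked enrichment, use each gene's median interaction estimate.

Before making the figure, check that interactions center on zero at every depletion level and that ribosomal genes are seldom hits. Exclude guides at the count floor in both screens.

The correction hasn't been benchmarked, and it would hide a true library-wide response to light. Grow a few individual mutants from your leading pathways, and match generations next time.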